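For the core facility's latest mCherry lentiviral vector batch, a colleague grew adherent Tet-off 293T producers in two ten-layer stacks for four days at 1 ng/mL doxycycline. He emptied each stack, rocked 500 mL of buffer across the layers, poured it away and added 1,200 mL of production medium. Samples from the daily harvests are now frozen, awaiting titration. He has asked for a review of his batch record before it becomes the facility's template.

Delete the buffer step from the template. The induction entry should read: "Empty the stack gently and do not rinse. At once, slowly add 1,200 mL of warm complete medium without doxycycline, then level the layers. Discard and replace it at 24 hours. Harvest and refeed daily from 48 hours until cells are shedding heavily."

Rocking buffer over 293T cells probably weakens their attachment, and no two staff members will rock a stack alike. The facility can expect poorer and less predictable batch totals if the step stays. It also gains little from it, because even 25 mL of leftover growth medium leaves only about 0.02 ng/mL of free drug after filling, with another dilution due the next day.

The record should also have columns for titer, volume and detached cells at each harvest. Batches should be scored by multiplying each titer by its volume, summing, and dividing by growth area. How much the edit will gain is not well established. If our producers have never been tested both ways, replicate vessels scored like this will settle it.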